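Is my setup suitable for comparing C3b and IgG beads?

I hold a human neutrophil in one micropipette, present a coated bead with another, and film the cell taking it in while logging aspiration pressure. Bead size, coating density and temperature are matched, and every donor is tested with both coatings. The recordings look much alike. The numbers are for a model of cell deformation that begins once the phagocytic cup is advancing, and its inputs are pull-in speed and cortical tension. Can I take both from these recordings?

Yes. Pipette delivery misleads when you ask how often a bound bead gets engulfed. Held cells readily take up both coatings, whereas in suspension many bound C3b beads stay outside, so ranking opsonins calls for freely mixed samples and quenching of external fluorescence.

Your model, however, starts with engulfment already under way and needs only its mechanics, which is what micropipettes measure well. Get speed from bead position over time, and tension from aspiration pressure and the pipette and cell radii. Compare coatings within each donor. Similar values are entirely plausible.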